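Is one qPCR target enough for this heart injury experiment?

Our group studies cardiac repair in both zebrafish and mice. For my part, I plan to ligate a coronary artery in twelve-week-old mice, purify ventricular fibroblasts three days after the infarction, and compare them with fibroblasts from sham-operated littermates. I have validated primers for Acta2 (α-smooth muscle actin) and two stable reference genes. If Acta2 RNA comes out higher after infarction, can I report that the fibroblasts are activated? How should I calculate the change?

Your signal will come from Acta2 transcripts in purified fibroblasts, so it reports activation wherever those cells induce the gene as they respond. That link fails in adult zebrafish after part of the ventricle is cut away. There, fibroblasts become more numerous without detectably inducing Acta2, and the marker misses their response.

Your samples will come from adult mice three days after infarction. In that setting, activated fibroblasts do raise Acta2 RNA, so the standard assay is appropriate.

1. Collect infarcted and sham hearts on day three, taking corresponding ventricular regions. Keep each mouse separate, because the animal is your biological replicate.
2. Purify the fibroblasts with your usual protocol, processing both groups side by side. Extract RNA straight away, since culture on stiff plastic can itself activate fibroblasts.
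3. Remove genomic DNA and reverse-transcribe equal amounts of RNA from every sample.
4. Run Acta2 and both reference genes in technical replicates, with the ordinary no-template and no-reverse-transcriptase controls. Average the replicate threshold cycles, or Ct values.
5. For each mouse, calculate ΔCt by subtracting the mean Ct of the two reference genes from the Acta2 Ct.
6. Subtract the sham group's mean ΔCt from each mouse's ΔCt to obtain ΔΔCt. With primer efficiencies near 100%, relative expression is 2^(−ΔΔCt).
7. Compare the groups statistically using the ΔCt values. Plot every animal, and give the fold change with its confidence interval.

The difference between fish and mice might come from the species or from the type of injury. Either way, your experiment matches the species, age, injury and day for which the marker works. Go ahead with Acta2, and if it rises over sham, report fibroblast activation at day three.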